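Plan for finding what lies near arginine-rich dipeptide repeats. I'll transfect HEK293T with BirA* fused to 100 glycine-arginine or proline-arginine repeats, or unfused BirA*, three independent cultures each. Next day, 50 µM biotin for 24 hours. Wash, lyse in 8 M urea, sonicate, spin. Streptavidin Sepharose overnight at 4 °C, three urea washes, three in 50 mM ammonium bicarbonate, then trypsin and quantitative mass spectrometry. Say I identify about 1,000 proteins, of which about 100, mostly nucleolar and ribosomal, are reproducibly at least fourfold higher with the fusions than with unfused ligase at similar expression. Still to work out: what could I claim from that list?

BirA* releases reactive biotinyl-AMP, which labels lysines within roughly 10 nm. Lysis and washing in 8 M urea break up most complexes, so a protein generally needs its own biotin to be retained efficiently. Whole ribosomes should not ride along on one labeled subunit.

Could naturally biotinylated carboxylases and bead-binding proteins swamp the signal? They will certainly be present, and the carboxylases may be among the strongest signals. But the same cells and beads go into the control, so these proteins should have ratios near one and fall among the 900 or so that I discard. Overwhelming background would hide real differences, yet I have about 100 proteins reproducibly enriched at least fourfold. It may cost me some scarce neighbors, but it does not explain the hits.

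Unfused ligase at similar expression accounts for general promiscuous labeling. The composition of the list also makes sense, since arginine-rich repeats accumulate in nucleoli and associate with RNA-rich assemblies.

I can claim that these roughly 100 proteins are preferentially labeled in the neighborhood of the GR100 or PR100 fusions in HEK293T cells over 24 hours, and that this neighborhood is mainly nucleolar and ribosomal. As with any proximity labeling, that means nearness and need not mean direct binding. I'll report each repeat's list separately, with fold enrichment and variation across the three cultures.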